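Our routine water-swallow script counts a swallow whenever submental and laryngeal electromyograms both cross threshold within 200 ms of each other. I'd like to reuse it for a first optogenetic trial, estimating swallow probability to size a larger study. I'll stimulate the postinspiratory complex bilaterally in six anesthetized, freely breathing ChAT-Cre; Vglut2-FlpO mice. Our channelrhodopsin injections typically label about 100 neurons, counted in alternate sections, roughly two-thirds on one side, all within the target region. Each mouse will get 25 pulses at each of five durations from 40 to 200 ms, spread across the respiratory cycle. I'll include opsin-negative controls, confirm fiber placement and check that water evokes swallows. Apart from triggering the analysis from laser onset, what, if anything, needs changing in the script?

The script registers near-coincident activity in two muscle groups. After water is delivered, that is a reasonable proxy for swallowing, because the stimulus makes a swallow the likeliest cause. Its reuse depends on whether the same holds after brainstem stimulation.

The modest, uneven labeling could lower the response rate, but the neurons are on target, and a larger study using the same injections would share that limitation. Opsin-negative controls address light artifacts and heating, placement checks address missed targeting, and water shows that the anesthetized animal can swallow and that the electrodes detect it. The 125 pulses per mouse are adequate for a rough estimate across six animals.

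The harder issue is what else could cross both thresholds. The postinspiratory complex is expected to drive postinspiratory motor activity, which includes laryngeal adduction and may recruit submental muscles without a swallow. A pulse could thus activate both channels within 200 ms and be counted. Such responses would require opsin, so the negative controls would stay clean, and the water test shows only that true swallows are accepted, leaving open whether other events are rejected.

This error need not be small or constant. Pulses at different respiratory phases may favor different responses, and longer pulses give sustained activity more opportunity to cross threshold. The result could be a convincing duration-response curve that overstates swallow probability and leaves the larger study underpowered.

Narrowing the window would not help, since simultaneous activation would still pass, and raising thresholds could discard weak swallows. The waveforms offer a better distinction. A swallow should be a stereotyped sequence, with the submental peak preceding the laryngeal peak and a duration largely independent of the pulse. Directly driven activity is more likely to track the light and lack that sequence.

The script therefore needs a classification step. Keep the present rule to find candidates, then separate swallows from other laryngeal activation by burst shape, duration and peak order, using each mouse's water swallows as the template. Check a subset by eye, blind to the script's labels, and size the larger study from the classified swallows only.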